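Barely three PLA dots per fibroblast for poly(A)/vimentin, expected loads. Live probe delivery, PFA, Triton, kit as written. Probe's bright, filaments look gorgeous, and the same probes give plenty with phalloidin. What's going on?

My best bet is the PFA/Triton preparation. It can suppress RNA/vimentin PLA even when the probe is bright and the filaments look gorgeous, and the phalloidin result largely clears your probes and shared reagents. In order, I'd consider these:

1. Crosslinking may be masking epitopes or hindering the reaction, though the mechanism is uncertain. Your probes are already hybridized, so fix to suit vimentin: methanol for ten minutes, then acetone for two, both at minus 20°C, followed by three PBS washes and no Triton. The probe should stay put, but check its volume per cell. If it washes out, try 1 to 2% PFA for five to ten minutes before the methanol, bearing in mind that even 1% PFA can cost signal, in cytoskeletal buffer as well as PBS. Keep PFA for phalloidin, which binds poorly after methanol.

2. The vimentin antibody may be poorly matched to the PLA. Confirm that its host differs from the anti-tag's and that you have the corresponding PLUS and MINUS probes. Then try threefold above and below your current concentration, or an antibody to another epitope.

3. The association may really be modest. Expect less than with actin, and remember that PLA detects only a fraction of neighboring pairs.

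Run PFA and methanol/acetone side by side, each with an untagged-probe control and a positive control pairing your vimentin antibody with one from the other species. Compare dots per probe volume in about 30 cells each. More RNA dots after methanol over a clean background implicates the preparation, while a weak positive control under both implicates the antibodies. If controls work and counts stay low with methanol and a second antibody, accept the number and score more cells.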